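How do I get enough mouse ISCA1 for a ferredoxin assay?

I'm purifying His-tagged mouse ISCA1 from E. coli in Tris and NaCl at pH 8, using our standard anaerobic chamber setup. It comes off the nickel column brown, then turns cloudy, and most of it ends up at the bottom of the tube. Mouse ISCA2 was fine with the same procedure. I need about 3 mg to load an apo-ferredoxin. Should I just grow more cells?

Best answer: Try purifying it cold on the open bench. Unlike ISCA2, tagged ISCA1 can crash out anaerobically yet keep a nearly full, transferable [2Fe–2S] cluster in air. Reports are mixed, so check by dividing one pellet between bench and chamber, with the same buffers.

Overlay the absorbance spectra before anything else, because an air-altered cluster can stay bound. Different spectra mean defaulting to the chamber. Matching spectra let you pick by recovery of soluble, loaded protein. If only the bench sample survives, confirm its cluster type against whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures. Keep the ferredoxin assay anaerobic.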